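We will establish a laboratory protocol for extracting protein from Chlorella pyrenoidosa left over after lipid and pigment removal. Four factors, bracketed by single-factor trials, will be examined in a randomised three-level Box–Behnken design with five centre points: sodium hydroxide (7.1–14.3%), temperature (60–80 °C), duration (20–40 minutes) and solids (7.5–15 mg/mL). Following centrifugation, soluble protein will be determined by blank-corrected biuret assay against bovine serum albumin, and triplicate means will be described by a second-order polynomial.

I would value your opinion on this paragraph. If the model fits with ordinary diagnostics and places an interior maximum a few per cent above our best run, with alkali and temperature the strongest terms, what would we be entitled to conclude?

A four-factor Box–Behnken design uses 24 edge runs, plus your five centre points, to estimate linear, quadratic and pairwise interaction terms. The centre replicates supply pure error for testing lack of fit. Alkaline extraction generally changes smoothly, rising as cell material loosens and protein dissolves, then flattening or falling as degradation sets in.

Could three levels misrepresent that surface? It would take a sharp peak or marked asymmetry between the tested settings to move the answer much. Your ranges were bracketed beforehand, the diagnostics are satisfactory, and the maximum is an interpolation only a few per cent above a measured result. Any error from the quadratic shape should therefore be small.

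You may conclude that the model describes extraction adequately within these ranges, that alkali and temperature are the most influential factors over those ranges, and that the fitted maximum gives near-optimal conditions for biuret-measured protein recovery. Report the predicted value with its interval, and adopt those settings with the customary triplicate confirmation. The design is sound for its purpose.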